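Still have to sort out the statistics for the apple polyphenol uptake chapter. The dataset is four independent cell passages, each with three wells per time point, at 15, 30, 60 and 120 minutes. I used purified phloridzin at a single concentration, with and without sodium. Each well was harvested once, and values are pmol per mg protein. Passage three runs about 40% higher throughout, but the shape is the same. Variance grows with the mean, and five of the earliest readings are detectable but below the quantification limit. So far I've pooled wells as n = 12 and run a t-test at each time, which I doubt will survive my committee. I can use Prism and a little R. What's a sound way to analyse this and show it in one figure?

Use passage as your experimental unit, so n = 4, and run a two-way repeated-measures ANOVA on log-transformed uptake. Pooling wells overstates your replication, while logs handle both the growing variance and passage three's proportional shift. Keep that passage in.

- Use the measured values for the five low readings and flag them, since replacing them with zero or half the limit adds bias. Repeat the analysis without the 15-minute point to check that the conclusion holds.

- Take the log10 of each well and average the triplicates, giving 32 values.

- In Prism, make a Grouped table with times as rows, sodium conditions as columns and four subcolumns for passages. Choose matching by both factors and the Geisser-Greenhouse correction. Although each well was harvested once, the values are matched by passage.

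- Report the sodium effect, time effect and interaction. The interaction tests whether the fold difference changes over time. If there is little sign of that, lead with the overall ratio. For individual times, use Šídák-adjusted comparisons.

- Back-transform differences into ratios with 95% confidence intervals, which say more than p-values with four passages.

In R, a good alternative on the same means is lmer(log_uptake ~ sodium * factor(time) + (1|passage) + (1|passage:sodium) + (1|passage:time)), using lmerTest. It suits missing values, though Prism is sufficient here. If the low readings have no numerical values, use a censored model or restrict formal testing to the fully quantified times.

For the figure, plot uptake on a log axis against true time, with one colour per sodium condition. Show each passage as faint connected points with its own symbol, and overlay the geometric means. Use open symbols for means containing readings below the limit. A small lower panel showing the sodium ratio and its confidence interval at each time, with a line at 1, displays the paired effect directly. State in the legend that n = 4 passages, each measured in triplicate.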